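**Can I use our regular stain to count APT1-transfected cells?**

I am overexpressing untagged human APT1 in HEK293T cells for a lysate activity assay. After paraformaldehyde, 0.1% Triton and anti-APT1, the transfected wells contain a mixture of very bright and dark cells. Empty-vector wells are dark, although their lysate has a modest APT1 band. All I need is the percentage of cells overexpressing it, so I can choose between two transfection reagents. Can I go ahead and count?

**Best answer**

Images like yours arise because transient transfection loads some cells with abundant APT1, while endogenous amounts can stay invisible after Triton, probably owing to a concealed epitope.

That matters when someone wants to locate the cell's own protein. They would trade Triton for denaturing retrieval (half an hour in 5% SDS with Tris-EDTA, pH 9.0, then five minutes at 95°C), which can bring out predominantly mitochondrial staining. They should also disregard the Golgi and surface pattern of fluorescent fusions, which the tag apparently produces. Reports from different labs are inconsistent, so check against knockout cells if you ever take that up.

You only need to count overexpressing cells, and your stain already separates them from the rest. Keep it, particularly as HEK293T cells detach easily. Counterstain the nuclei, photograph random fields at fixed settings, and set your threshold using the empty-vector wells. Divide positive cells by total nuclei and multiply by 100. Compare replicate wells for the two reagents, taking cell survival into account.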